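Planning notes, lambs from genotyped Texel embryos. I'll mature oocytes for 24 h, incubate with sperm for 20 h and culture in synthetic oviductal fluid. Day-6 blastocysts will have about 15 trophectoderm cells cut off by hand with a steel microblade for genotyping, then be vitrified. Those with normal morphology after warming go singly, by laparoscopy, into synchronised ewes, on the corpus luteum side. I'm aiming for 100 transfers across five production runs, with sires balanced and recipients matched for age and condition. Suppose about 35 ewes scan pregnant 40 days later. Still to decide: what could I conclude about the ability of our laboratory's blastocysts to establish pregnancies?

The embryos you transfer will differ from those your laboratory produced. A day-6 blastocyst has very roughly 80 to 150 cells, so the biopsy removes around 10 to 20%, all from the tissue that must later elongate, secrete interferon tau and attach. Cutting also opens the zona, and the wounded embryo then faces cryoprotectants, cooling and warming. It can re-expand and look normal while having less capacity to develop. These losses could easily matter: as a rough illustration, embryos capable of 50% pregnancy when fresh would give 35% if handling cost them three pregnancies in ten. Embryos capable of only 35% and unharmed by handling would give the same scan result.

Selection pushes the other way. Slower blastocysts, those destroyed at biopsy and those rejected after warming never enter your denominator. If you biopsied 140 to transfer 100, the yield would be 25% per biopsied blastocyst. Because selection and damage needn't cancel, 35% is not even a secure lower bound for all your blastocysts.

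After transfer, an embryo can also be lost through poor placement, inadequate luteal support or death before scanning. Matching ewes and transferring beside the corpus luteum limit recipient problems, so I wouldn't expect them to dominate, but an empty scan cannot tell you which step failed.

You could conclude that selected, biopsied, vitrified blastocysts give about 35% pregnancy at 40 days in your system, with a rough 95% interval of 26 to 45% before allowing for run effects. That shows the process works, but doesn't measure the competence of your unmanipulated blastocysts or implicate the culture system. For that, allocate comparable blastocysts within each run to fresh, intact transfer, and record every discard. An intact, vitrified group would separate biopsy from vitrification losses, while flushed embryos would provide the benchmark for judging in vitro production itself.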